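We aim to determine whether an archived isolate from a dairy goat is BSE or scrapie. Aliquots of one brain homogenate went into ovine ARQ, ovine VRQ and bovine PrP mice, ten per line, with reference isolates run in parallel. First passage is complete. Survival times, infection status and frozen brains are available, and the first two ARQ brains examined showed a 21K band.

Because BSE can yield 21K in some recipients, classification will compare hosts. Each line's efficiency will equal the fraction positive, omitting negatives lost before day 100, times a score for positives' mean survival: 1.00 below 200 days, 0.83, 0.67, 0.50 and 0.33 for successive hundreds, then 0.17. Efficiency lower in VRQ than in both other lines will flag BSE. Evidence for this pattern is limited, so we will check our references. Every positive brain will be blotted separately. Excluding BSE requires both profile and blots to support scrapie; conflict or uniformly poor transmission is inconclusive.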